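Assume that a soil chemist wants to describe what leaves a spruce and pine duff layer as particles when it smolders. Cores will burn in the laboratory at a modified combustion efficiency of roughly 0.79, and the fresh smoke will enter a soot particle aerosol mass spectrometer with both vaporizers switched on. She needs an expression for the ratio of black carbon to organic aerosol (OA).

The instrument registers black carbon as cluster ions. Let S be the calibrated signal from C₁⁺–C₄⁺ and L that from larger clusters. The conventional ratio is (S + L)/OA.

For smoldering duff, L is about 90% of the total, so L ≈ 9S and the ratio becomes roughly 10S/OA. Yet S/OA is what matches thermal-optical analysis, so L should be omitted.

Her particular duff could differ, so she should test both expressions against parallel, vapor-corrected NIOSH-870 filters, using elemental carbon/(1.8 × organic carbon). She should report S/OA unless the filters contradict it, and their value if neither expression fits.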